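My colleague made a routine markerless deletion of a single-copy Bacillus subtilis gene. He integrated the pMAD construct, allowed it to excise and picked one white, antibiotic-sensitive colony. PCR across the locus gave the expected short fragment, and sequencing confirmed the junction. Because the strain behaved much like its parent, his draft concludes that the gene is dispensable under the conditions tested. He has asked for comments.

The conclusion is premature, because he has not yet shown that the strain lacks the gene. Some clones pick up a copy at another position during pMAD construction, even when the parent carried just one. Color and sensitivity track the plasmid, and the junction describes one site, so such a clone would pass all his tests. If that copy were expressed, the strain could resemble its parent.

The missing experiment is a PCR whose two primers both bind within the deleted region and match no paralog. Parental DNA should give the product, and a template-free tube should stay blank. His mutant DNA should give no product while still supporting amplification of an unrelated locus. A band calls for restreaking and a fresh extraction, and a recurring band disqualifies the clone.

He should also confirm backbone loss by PCR, recover several independent candidates and repeat the phenotyping with those that pass.

Support for displaced copies is limited, with no known frequency or mechanism, and his strain may well be sound. Still, his whole conclusion depends on an absence that is inexpensive to check.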